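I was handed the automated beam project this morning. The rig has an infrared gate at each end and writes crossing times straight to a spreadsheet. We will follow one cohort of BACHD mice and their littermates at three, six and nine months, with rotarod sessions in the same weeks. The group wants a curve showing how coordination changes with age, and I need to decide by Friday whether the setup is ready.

A short crossing time can come from a badly coordinated mouse. From 2 to 12 months, BACHD animals can beat controls across a beam and down a pole while doing worse on the rotarod. Young N171-82Q mice can be similarly quick, although males later slow down. My expectation has to fit the line, age and task, so here I expect early arrivals with extra slips.

The gates cannot see feet, which makes a camera my first purchase. I will count slips and falls for every crossing, score hesitation at the start separately, and plot errors beside time at each age. If the mutants are quicker and slip more, I will read that as poor control and check it against the rotarod.

My comparisons will be two-sided, and I will repeat them with mutants within two standard deviations of average control weight.

I should not lean too hard on this expectation. It comes from previously untested mice in a single lab, and other labs' findings vary. Ours will get practice, so I will pilot repeated sessions on this rig first.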